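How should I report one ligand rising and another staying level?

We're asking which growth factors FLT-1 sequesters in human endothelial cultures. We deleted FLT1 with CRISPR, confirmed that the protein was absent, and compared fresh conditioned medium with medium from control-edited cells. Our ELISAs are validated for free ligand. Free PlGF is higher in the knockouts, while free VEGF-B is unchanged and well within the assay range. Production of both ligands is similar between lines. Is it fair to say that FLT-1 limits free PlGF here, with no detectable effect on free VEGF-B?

Yes, that is a fair reading. An unchanged ligand can mislead when the receptor has been blocked with an antibody, since the receptor is still present and the antibody may release one ligand while leaving another bound. In those experiments, you have to test displacement from preformed complexes before interpreting a flat value.

You deleted the gene and confirmed loss of the protein. There is no FLT-1 left to retain VEGF-B, so a displacement assay would add nothing.

Go ahead with the ordinary comparison. Normalize consistently for cell number and collection time, and report the knockout-to-control ratio for each ligand with a confidence interval based on independent cultures. Given similar production, the PlGF increase supports sequestration by FLT-1. For VEGF-B, state that removing the receptor did not detectably alter the free concentration under these conditions, and let the interval show how large a change remains plausible.

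Attribute the effect to FLT-1 as a whole, because your deletion removes both its soluble and membrane forms.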